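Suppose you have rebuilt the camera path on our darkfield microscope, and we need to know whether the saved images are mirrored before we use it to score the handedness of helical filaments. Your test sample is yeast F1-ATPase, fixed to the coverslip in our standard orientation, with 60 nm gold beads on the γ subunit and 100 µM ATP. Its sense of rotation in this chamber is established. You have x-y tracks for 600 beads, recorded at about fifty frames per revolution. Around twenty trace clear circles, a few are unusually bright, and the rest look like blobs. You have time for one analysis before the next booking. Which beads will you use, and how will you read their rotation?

Only one sign is needed from these tracks, because the motor's true direction in this chamber is known. About twenty beads trace clear circles, and a small active fraction is unsurprising when many beads stick to the surface, sit on inactive enzyme or attach too near the axis. Those twenty are the obvious ones to read.

If they gave the wrong verdict after a competent analysis, what would have reversed them all? The likeliest culprit is the coordinate convention. Image rows usually increase downwards, whereas plotted y increases upwards, so plotting a track can itself introduce a reflection. Every bead would then agree on the wrong answer. This is an easy mistake, but it is easily prevented, and adding more beads would do nothing to reveal it.

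Aliasing is not a credible cause at fifty frames per revolution. The average advance is about seven degrees, and even a whole 120-degree step between frames is read in the correct direction. An occasional misoriented motor could disagree, but the standard attachment should set the majority. Choosing circles introduces no directional bias, because a circle looks equally clear whichever way it is travelled.

The unusually bright objects may be aggregates with unreliable centroids, so I would leave them out. Some blobs may conceal small orbits, and pooling them might recover a signal, but that is unnecessary with twenty resolved rotors. A loosely tethered bead could wander around a ring, although it would not accumulate turns steadily in one direction.

I would use the clear circles of ordinary brightness, fit each centre, unwrap the angle frame by frame and read the sign of its accumulated rotation, giving each steadily turning bead one vote. My one precaution would be to express that sign as seen in the saved image, where increasing angle means clockwise if y runs downwards, and compare it with the established direction from the same viewing side. Agreement means the images are unmirrored, and reversal means they are mirrored. With a nearly unanimous vote, I would be very sure.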